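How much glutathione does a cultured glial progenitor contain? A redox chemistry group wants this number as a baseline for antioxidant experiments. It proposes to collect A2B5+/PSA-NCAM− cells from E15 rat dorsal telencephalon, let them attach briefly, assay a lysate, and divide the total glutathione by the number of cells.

Some neurons in this tissue carry A2B5, so they sort alongside progenitors. With neuronal fraction f, the measured content per cell is fN + (1 − f)P, where N and P are the neuronal and progenitor contents. After sorting, f is roughly 0.75, so progenitors get only a quarter of the weight.

Measuring P requires bringing f near zero. Neurons survive poorly in DMEM-F12 with Bottenstein–Sato additives and 10 ng/mL bFGF. Seven days in that medium on fibronectin/laminin, with two passages, leaves βIII-tubulin+ cells undetectable. Culture the fraction that way, then count and lyse on day seven.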